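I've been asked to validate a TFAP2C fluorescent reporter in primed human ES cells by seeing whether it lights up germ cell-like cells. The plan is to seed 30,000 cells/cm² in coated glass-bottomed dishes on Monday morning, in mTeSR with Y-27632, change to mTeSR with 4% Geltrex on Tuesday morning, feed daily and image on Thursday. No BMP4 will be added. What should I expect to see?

Before thinking about fluorescence, I notice that the cells spend a whole day in the dish before meeting the thing meant to direct them. That assumes they will keep their options open while they wait. Cells that choose a lineage early may not, and then identical ingredients give a different product.

For this overlay the outcome is known, though the explanation isn't. Geltrex added at about 2 hours yields germ cell-like cells together with amnion-like cells, whereas at 24 hours it yields epiblast-like or amniotic cysts without them. So on Thursday I'd be testing a reporter in dishes that lack its target. If they were dark, I might discard a good clone. If amniotic tissue glowed, since it also expresses TFAP2C, I might pass the reporter on the wrong cells.

The overlay has to move to Monday. I'll seed at 10:00, and at 12:00 gently replace the medium with mTeSR containing 4% Geltrex, mixed cold, and 10 µM Y-27632. The inhibitor stays until Tuesday at 10:00, when I'll give fresh overlay without it, and I'll renew that daily. By Thursday I should have small germ cell-like clusters amounting to a few percent of the cells. I'll image them, then fix and score the reporter against TFAP2C, SOX17 and NANOG co-staining.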